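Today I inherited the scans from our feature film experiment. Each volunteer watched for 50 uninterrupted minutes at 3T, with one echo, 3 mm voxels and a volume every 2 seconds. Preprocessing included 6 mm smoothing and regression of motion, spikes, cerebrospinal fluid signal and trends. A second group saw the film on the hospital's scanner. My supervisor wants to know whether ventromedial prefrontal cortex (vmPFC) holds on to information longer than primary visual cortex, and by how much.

A quick answer would credit all of vmPFC's slowness to neurons, and might even call the estimate conservative because dropout supposedly adds white noise. With this preprocessing, I should expect the worst voxels to have the longest autocorrelation. Perhaps smoothing averages away thermal noise and leaves breathing, motion and drift to dominate near the sinuses, though that explanation is untested.

First I need a map of temporal signal-to-noise ratio (tSNR), which is the temporal mean divided by the standard deviation. I must save the mean before denoising strips it out.

Next come the autocorrelation curves, out to roughly 100 seconds and longer if they are still falling. Fitting A(t) = a·exp(−bt) + c gives a crossing of 0.1 at ln[a/(0.1 − c)]/b. I'll flag curves with c ≥ 0.1, since they never get there, repeat with other cutoffs, and summarize each region by its median.

Then comes the part that matters most. For each scanner separately, I'll plot voxel decay against tSNR and regress tSNR out. I'll then correlate what remains of the two vmPFC maps. Agreement would show reproducible structure beyond tSNR, although it could not prove a neural source, because both groups have sinuses in much the same place.

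For the visual cortex comparison, I'll work within participants and see whether vmPFC is still slower among voxels of similar tSNR. My supervisor should get a firmer answer about the order than about the size of the gap, since vmPFC values can shift about twofold between acquisitions. Switching to the persistence of multivoxel patterns would not escape that fragility.

Not every lab sees this dependence on signal quality. I'll let our own plots settle it, and rerun with less smoothing and with a high-pass filter, knowing that the filter will cost some real slow activity.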